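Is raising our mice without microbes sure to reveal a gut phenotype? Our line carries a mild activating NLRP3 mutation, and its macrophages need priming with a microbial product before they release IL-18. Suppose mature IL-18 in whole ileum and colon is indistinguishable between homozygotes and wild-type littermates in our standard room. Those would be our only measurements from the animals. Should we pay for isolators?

No, it is not sure to work. Colonized whole gut can miss a mutation's ability to raise mature IL-18, as in NLRC4 V341A homozygotes, where germ-free housing nearly eliminates the wild-type baseline and exposes an excess. Your priming-dependent allele could instead lose its phenotype.

First assay serum and blot colonic epithelium and whole gut for both IL-18 forms. If only serum or precursor differs and gut maturation is essential to your claim, compare both genotypes germ-free and colonized. Otherwise, save the money and report no detectable tissue effect in that room.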